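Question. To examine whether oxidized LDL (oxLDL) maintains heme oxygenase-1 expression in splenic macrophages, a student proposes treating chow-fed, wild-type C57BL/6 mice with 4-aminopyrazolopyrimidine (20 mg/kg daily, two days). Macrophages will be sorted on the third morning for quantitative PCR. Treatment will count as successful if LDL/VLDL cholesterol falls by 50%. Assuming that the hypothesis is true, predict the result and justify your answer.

Model answer. The success criterion covers only one factor in a product. Exposure to a modified molecule is abundance multiplied by extent of modification, and a rise in the second can cancel a fall in the first.

Here abundance is about 0.5 relative to vehicle. Oxidation per unit of LDL cannot be deduced from this, but the limited evidence puts it near 2, by an unknown mechanism. Total oxLDL is therefore about 1, and any expression that depends on it should persist. The student risks discarding a true hypothesis.

Cholesterol shows only that the drug acted. Success should mean less oxLDL per mL, by a margin exceeding assay imprecision and vehicle variation. Equal volumes of plasma, promptly protected with EDTA and antioxidants, should be assayed for oxidized phospholipids (antibody E06) and apoB. Failing a decrease, oxidation must also be targeted, for instance in mice lacking the oxidase Nox2, with drug and vehicle groups for each genotype.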